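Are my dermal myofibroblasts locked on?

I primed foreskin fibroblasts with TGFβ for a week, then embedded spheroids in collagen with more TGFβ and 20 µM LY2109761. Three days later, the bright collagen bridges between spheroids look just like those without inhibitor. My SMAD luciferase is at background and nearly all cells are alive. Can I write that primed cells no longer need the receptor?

Not yet, because your inhibitor may be building those bridges. LY2109761 can suppress remodeling around 2 µM but induce it through MEK–ERK at 20 µM, with SMAD off and viability intact. Repeat with threefold dilutions from 20 down to 0.25 µM, each with and without TGFβ, keeping DMSO matched, and measure the bridges themselves. If they fade at low doses and return at the top, the receptor still matters. If drug alone exceeds vehicle, the compound is stimulating them. The turning point is poorly established, so find it in your cells.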